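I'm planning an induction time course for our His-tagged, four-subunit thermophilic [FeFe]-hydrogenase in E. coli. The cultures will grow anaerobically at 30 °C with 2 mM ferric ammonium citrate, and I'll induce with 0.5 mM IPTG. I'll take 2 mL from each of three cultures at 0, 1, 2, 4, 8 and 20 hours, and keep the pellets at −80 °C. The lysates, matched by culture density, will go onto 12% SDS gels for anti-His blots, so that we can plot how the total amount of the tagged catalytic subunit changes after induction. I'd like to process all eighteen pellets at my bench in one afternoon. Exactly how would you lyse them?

What does the lysate need to contain? I want the total tagged subunit, whether folded, unassembled or aggregated. As expression outruns folding and iron-sulfur cluster supply, more may become insoluble, so a cleared lysate could show a decline while the total is rising. That points to heating whole cells in SDS sample buffer, which also suits eighteen tubes.

Could a thermophilic complex survive that? It might resist SDS with gentle warming, but is unlikely to withstand near-boiling SDS with reductant. Could heat aggregate it instead? That mainly troubles integral membrane proteins, and these catalytic subunits are normally hydrophilic.

Does oxygen matter? It destroys activity, but the blot needs only the polypeptide and its tag. Would host proteases attack during lysis? They would have much less opportunity in hot SDS than during lysozyme treatment or serial sonication.

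What about the iron? Most dissolved iron leaves with the medium, and I would not expect the remainder to prevent extraction. However, anaerobic cultures can form iron sulfide, which could inflate the later density readings and cause underloading. That calls for a loading check rather than different lysis.

Will DNA make the samples unpipettable? It could if I put the dense, late pellets into a small fixed volume, but scaling the buffer to cell density and heating thoroughly should keep them manageable.

So I would lyse directly in 1× Laemmli buffer containing 62.5 mM Tris-HCl at pH 6.8, 2% SDS, 10% glycerol, 0.01% bromophenol blue and fresh 100 mM DTT. I would use 100 µL per mL of culture per OD600 unit, so a pellet harvested at 0.8 gets 2 × 0.8 × 100 = 160 µL. I would add hot buffer to each frozen pellet, resuspend immediately and heat at 95 °C for 10 minutes. After cooling, I would vortex hard to reduce viscosity, spin briefly to collect condensation, remix and load 10 µL without clearing.

I am confident this will recover soluble and insoluble subunit alike, in about an hour. My one precaution would be to stain the membrane for total protein before probing, to confirm that matched density gave matched loading.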